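Can a probe that binds tightly miss a target that is there? Nanoparticles carrying a few ligands on tethers no longer than their dense polymer coat can stay mostly empty, even in an excess of high-affinity protein. The surrounding chains probably bury the ligands and slow the protein's arrival.

In brain tissue where alpha-synuclein is aggregating, one antibody can make nerve terminals look empty while another, directed at a distant site, still finds the protein. Aggregation possibly hides the first site. In both cases, binding depends on how much target is within reach.

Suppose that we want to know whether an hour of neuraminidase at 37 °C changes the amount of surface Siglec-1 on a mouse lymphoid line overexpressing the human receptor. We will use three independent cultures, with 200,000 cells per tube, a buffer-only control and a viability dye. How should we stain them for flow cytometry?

This treatment changes the target's surroundings. Wherever close neighbours cover a binding site, clearing them raises the signal without adding any target. Siglec-1 binds sialic acids on its own cell, and these correspond to the polymer chains or the packed synuclein. The control cells keep their sugars and may be undercounted, so the enzyme would seem to increase expression. As with synuclein, the antibody matters, although no analogy can tell us which one to trust.

Clone 7-239 is sensitive to this masking despite its nanomolar binding, so expect its staining to rise without implying more receptor. Clone 7D2, which also blocks ligand binding, changes little and is the better indicator of abundance. Titrate both on treated and control cells, and stain in separate tubes. For each clone, subtract background and divide the treated median by the control median. Read a rise with 7-239 alongside nearly steady 7D2 as greater access to a similar amount of receptor.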